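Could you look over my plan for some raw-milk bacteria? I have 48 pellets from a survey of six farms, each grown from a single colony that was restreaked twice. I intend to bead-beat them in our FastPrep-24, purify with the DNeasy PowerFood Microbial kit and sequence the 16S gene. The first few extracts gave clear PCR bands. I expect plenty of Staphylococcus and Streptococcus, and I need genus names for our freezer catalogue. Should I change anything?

Your extraction is suitable, so go ahead.

Beating alone becomes a concern when you estimate proportions in a mixed milk community. There it can understate Staphylococcus, Streptococcus and Shannon diversity while giving plenty of amplicon. For that job, you would first digest with lysozyme plus mutanolysin and then proteinase K, for 30 minutes each. You would also choose between gentle and hard beating by accuracy on a whole-cell mock containing those genera, Gram-negatives and Corynebacterium. Laboratories disagree about the benefit, so you would check it on split samples.

Each of your pellets, however, comes from one purified colony. The cells that break belong to the same strain as those that survive, so partial lysis cannot change the genus you identify. You only need enough clean DNA to amplify.

1. Resuspend each pellet in 450 µL Solution MBL and move it to a PowerBead tube. Carry a tube without cells through the procedure as a blank.
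2. Beat at the setting that gave your clear bands.
3. Finish the column purification and elute as the kit directs.
4. Amplify the 16S gene with your usual primers, including a known strain and a no-template control.
5. Check on a gel that each isolate gives one band of the expected size and that the negative controls give none.
6. Clean the products and Sanger sequence them in both directions.
7. Trim poor ends, assemble the reads and compare each consensus with a curated database of type strains.
8. Enter the genus in your catalogue, flagging any ambiguous matches.

If an isolate fails to amplify, try diluted template or extract it again. If a trace shows overlapping peaks throughout, restreak the culture to check its purity and repeat the sequencing.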